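Can adding more of something make it harder to detect? A plant extract, diluted from ethanol into culture medium, can damage intestinal cell membranes at modest doses yet show no damage at the highest. Its harmful ingredients possibly precipitate, so that the amount added no longer reflects what reaches the cells.

In nuclear magnetic resonance, a concentrated protein can assemble into particles so large that the signals from its folded core fade away. It then looks unfolded, although a dilute sample with mild detergent can reveal the fold. In each case, plenty of material is present while the measurement misses it.

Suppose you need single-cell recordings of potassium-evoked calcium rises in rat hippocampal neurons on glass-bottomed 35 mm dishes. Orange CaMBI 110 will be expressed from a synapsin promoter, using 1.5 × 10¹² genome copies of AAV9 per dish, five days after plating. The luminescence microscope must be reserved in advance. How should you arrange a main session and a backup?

Strong, continuing expression turns each neuron into an increasingly concentrated protein sample. As with the extract and the spectrum, total material may outrun working material, and a late session could make healthy neurons seem inactive.

Excess Orange CaMBI 110 forms fluorescent puncta, possibly by cross-linking, and cells containing them are weakly bioluminescent and unresponsive. You cannot treat living neurons like a protein solution by adding detergent, so get there before the puncta do. The timing below has thin support, and your own counts take precedence.

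1. Reserve day 4 after transduction. Expect extensive aggregation by day 5 at this dose.
2. Plate and transduce a second batch later, so that the backup also falls on day 4.
3. Track the punctate fraction at high magnification daily from day 3.
4. Record once fluorescence is diffuse and a sister dish luminesces more brightly in 30 mM potassium.
5. If light is weak, wait only for faint, diffuse cells. Replace punctate cultures, and image earlier or try less virus.
6. Exclude punctate cells before examining responses, and report their proportion.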